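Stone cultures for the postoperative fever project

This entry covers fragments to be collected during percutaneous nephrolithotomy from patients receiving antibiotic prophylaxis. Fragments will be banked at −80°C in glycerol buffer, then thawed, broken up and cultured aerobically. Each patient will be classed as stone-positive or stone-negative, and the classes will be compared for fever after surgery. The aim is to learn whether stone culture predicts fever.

1. Bead beat each fragment once for 15 seconds, in a metal-bead tube with 1 mL of sterile 30% glycerol in phosphate-buffered saline. Grinding by hand for that long puts about a quarter of beating-positive patients in the negative class, including some with abundant organisms, and so compromises the fever comparison.
2. Verify the speed and its unit before each batch, because rpm and m/s are not interchangeable.
3. Process a buffer-only tube alongside to reveal contamination. Investigate any growth from it before classifying patients.
4. Chill for 10 minutes on ice and pulse spin to settle the grit. Our chosen plating is 10 µL of supernatant each on 5% blood and MacConkey agars, held for 48–72 hours at 37°C in 5% carbon dioxide.
5. Identify even sparse colonies, each of which represents 100 colony-forming units per mL. Counts near this limit probably underlie some of grinding's misses.
6. Admit a patient to the stone-negative class only on a beaten sample. If a negative came from brief grinding, beat and culture another fragment.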